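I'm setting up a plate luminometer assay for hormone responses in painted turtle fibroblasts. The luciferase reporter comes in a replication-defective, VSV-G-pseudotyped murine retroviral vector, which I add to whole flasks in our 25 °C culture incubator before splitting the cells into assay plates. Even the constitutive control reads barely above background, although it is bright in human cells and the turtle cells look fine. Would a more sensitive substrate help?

Change the infection temperature first. Mammalian retroviral vectors work poorly in cool cultures, so probably few cells carry your reporter. Move the flask to 37 °C for 12–20 hours while the vector is present, then replace the medium and resume growth at 25 °C. Sea turtle fibroblasts tolerate this brief warming, with delivery reaching around a third of cells. Evidence across species is thin, so try equal doses of an EGFP vector at 25, 30 and 37 °C alongside vector-free controls, and pick whichever leaves the most healthy, dividing, fluorescent cells.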